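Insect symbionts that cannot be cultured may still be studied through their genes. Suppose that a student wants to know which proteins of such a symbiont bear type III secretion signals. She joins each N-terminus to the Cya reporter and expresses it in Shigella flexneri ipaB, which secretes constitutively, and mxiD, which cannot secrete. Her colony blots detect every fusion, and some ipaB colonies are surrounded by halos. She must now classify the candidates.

Most people would score halos as positive and everything else as negative. However, secreted fusions often make no halo, so every halo-negative construct needs testing in liquid. Immunoblot pellets and roughly 25-fold concentrated supernatants from exponential cultures of both strains. Confirm that cAMP receptor protein stays inside and that ipaB releases IpaD. Divide the supernatant's Cya intensity by its fold excess of culture volume loaded, then express this as a share of the corrected total. Accept a clear share in ipaB alone, since concentration makes even trivial release of abundant proteins visible. No cutoff is validated, so include known positive and negative fusions.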